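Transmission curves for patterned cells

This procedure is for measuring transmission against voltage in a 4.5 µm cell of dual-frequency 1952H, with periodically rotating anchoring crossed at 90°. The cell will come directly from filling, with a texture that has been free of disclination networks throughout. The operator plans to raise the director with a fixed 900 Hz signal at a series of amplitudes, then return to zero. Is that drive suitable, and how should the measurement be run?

A square disclination grid that is already present in such a cell can partly return after direct low-frequency drive ends. That is why erasing one calls for a downward sweep through the crossover, a hold below it and a check at zero field. This cell has never held a network, so there is nothing to erase, and ordinary fixed-frequency tuning is right.

1. Set and record the temperature, because the crossover depends on it. At 20 °C it is 1.74 kHz, comfortably above 900 Hz.
2. Record the transmission with the field off. This provides the baseline for the curve.
3. Apply 900 Hz directly at the lowest planned amplitude. Below the crossover, the field tilts the director toward the upright position.
4. Increase the amplitude in steps, waiting for a steady signal each time, so that slow reorientation does not distort the readings.
5. Switch off and repeat the baseline after relaxation, to check for drift.

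Run the series at 900 Hz as planned, with no preliminary sweep.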